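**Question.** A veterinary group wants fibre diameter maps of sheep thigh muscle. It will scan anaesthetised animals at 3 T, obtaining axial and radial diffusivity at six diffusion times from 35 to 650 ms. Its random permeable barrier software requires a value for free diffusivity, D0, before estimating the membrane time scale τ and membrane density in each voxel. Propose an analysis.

**Model answer.** The software accepts one quantity on trust. If that quantity is wrong, the adjustable ones shift to make up the difference, and the fit may look perfectly good. A crystallographer who models zinc at a site that really holds manganese, for example, gets a convincing structure, because the fitted occupancy drops to offset zinc's extra electrons.

D0 corresponds to the choice of metal, and the membrane parameters to the occupancy. Axial diffusivity is the handiest value to enter, but in healthy human legs it probably overstates D0, which lowers diameter and raises permeability. We should suspect that it would also give sheep falsely fine fibres, although that needs testing.

Therefore, average radial diffusivity over a large muscle region in each animal and fit all three parameters freely. Divide the fitted D0 by mean axial diffusivity beyond 50 ms. Humans give about 0.9, but use the flock's own ratio to scale each animal's axial value, and bound τ around the sheep's regional estimates. Refit with D0 shifted by ±10% to see how far diameter moves. Do not accept the maps just because they look plausible, as random parameters achieve that too, and give no physiological meaning to permeability, which D0 and the τ bounds largely dictate.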